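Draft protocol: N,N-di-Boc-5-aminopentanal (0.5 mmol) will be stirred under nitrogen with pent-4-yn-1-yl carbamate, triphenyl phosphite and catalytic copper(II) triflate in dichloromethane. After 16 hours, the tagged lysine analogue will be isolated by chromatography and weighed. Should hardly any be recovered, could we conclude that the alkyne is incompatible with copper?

Comments: The draft trusts a protecting group under conditions related to those that remove it. Partial unmasking can let a molecule react with itself, and an innocent partner then gets the blame.

Here the Lewis acid possibly strips one Boc, leaving an aldehyde that cyclises. Whatever the mechanism, this doubly protected substrate gives 5% or less, so failure would not convict the alkyne. Use 5-azidopentanal, which gives about 60–70% with this same carbamate.

1. Wash 5-azidopentan-1-ol free of inorganic azide, then oxidise it with Dess-Martin periodinane. Work on a small scale behind a shield, and never distil either compound.
2. Condense for 16 hours at room temperature without added reductants. Keep copper triflate in dichloromethane, which suits this phosphite.
3. Reduce with polymer-supported triphenylphosphine in THF, with water, for about 72 hours.
4. Filter, and confirm the alkyne by NMR.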